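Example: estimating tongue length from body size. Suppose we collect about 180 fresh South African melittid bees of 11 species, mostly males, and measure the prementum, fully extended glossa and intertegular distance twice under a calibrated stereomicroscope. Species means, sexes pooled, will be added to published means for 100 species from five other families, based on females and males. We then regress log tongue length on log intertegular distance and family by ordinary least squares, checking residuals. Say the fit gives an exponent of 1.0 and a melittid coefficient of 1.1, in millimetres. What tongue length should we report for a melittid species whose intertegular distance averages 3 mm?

I'll start with the bee between capture and measurement. It folds its mouthparts away, and after death the soft glossa can retract or shrink as it dries. That would shorten the measurement, but these specimens are fresh and the glossa is fully extended. The prementum and the span between the tegulae are rigid cuticle and should barely change during handling. Even a 10% loss in a glossa making up a third of the tongue would cost only about 3%, so I see little trouble there.

Next I wonder about the excess of males. They are often smaller than females, but size alone is already handled by intertegular distance. The sexes would have to differ in tongue length at the same body size. If that difference were 10%, a sample that was 80% male would shift the mean by roughly 3% relative to an even mixture, or about 0.1 mm here. The shared exponent is also determined mostly by the other 100 species, so the melittid sex ratio has little leverage on it. It would take striking dimorphism to change the estimate materially, and nothing given suggests that.

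Finally, I consider the return from logarithms. Taking 1.1 as the back-transformed family multiplier, as its units imply, the equation is tongue length = 1.1 × intertegular distance raised to the power 1.0. This predicts a geometric mean. With an illustrative residual standard deviation of 0.2 in natural logs, the arithmetic mean would be only 2% higher, which is small beside the variation among species.

I would report about 3.3 mm for prementum plus glossa, from 1.1 × 3. I would label it a predicted species mean with sexes pooled and give the regression's prediction interval alongside it.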